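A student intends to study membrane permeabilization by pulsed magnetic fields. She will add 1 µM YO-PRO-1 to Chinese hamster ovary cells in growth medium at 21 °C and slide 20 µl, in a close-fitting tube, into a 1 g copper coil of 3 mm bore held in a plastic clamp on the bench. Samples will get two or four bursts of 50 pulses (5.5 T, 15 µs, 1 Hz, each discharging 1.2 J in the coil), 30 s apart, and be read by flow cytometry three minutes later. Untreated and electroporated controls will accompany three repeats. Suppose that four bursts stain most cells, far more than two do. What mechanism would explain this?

My first thought is electroporation by the induced electric field, so I should size that. A rise to 5.5 T in several microseconds gives roughly a million tesla per second. At a radius of about 1 mm, that induces around 500 V/m, or 5 V/cm, which puts only about 5 mV across a cell's membrane. Electroporation generally needs hundreds of millivolts, so this falls far short, even with repeated pulses.

Then I wonder where the discharged energy goes. One gram of copper has a heat capacity of about 0.39 J/K, so each 1.2 J pulse warms it by about 3 °C. One burst deposits 60 J, enough for a rise of roughly 150 °C without losses, and four deposit 240 J. A small coil in a plastic clamp sheds heat to the air over something like a minute, so the 30 s pauses will not reset it. Even allowing for conduction along the leads, I would expect it to approach or exceed 100 °C.

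The 20 µl sample sits closely inside that coil and should follow its temperature within tens of seconds. It could readily pass 50 to 60 °C, where membranes become leaky and cells die. Four bursts give both a higher temperature and much longer exposure than two, and heat injury rises steeply with temperature. Neither untreated nor electroporated controls would reveal this.

So I would attribute the staining most probably to thermal membrane damage from resistive heating of the coil, and it would be no evidence of magnetic permeabilization. She should measure the temperature in a dummy sample with a fibre-optic probe, reproduce that time course without a field, and repeat the pulses with the coil cooled or the sample thermally isolated. I expect heat alone to reproduce the staining, and most of it to disappear when the sample stays near 21 °C.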